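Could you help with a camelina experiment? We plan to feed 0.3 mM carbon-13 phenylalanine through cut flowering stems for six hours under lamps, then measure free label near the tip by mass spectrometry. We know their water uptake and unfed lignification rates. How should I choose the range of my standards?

Those rates invite a prediction by subtraction, but a remainder includes every destination you overlooked. Cell biologists meet similar bookkeeping in detergent-extracted cells: dismantling microtubules raises the motor protein dynein in the residue, probably because the nuclear envelope retains it too.

Your remainder would include label held or spent below the tip, so your standards could sit far too high.

Arabidopsis has even native pools, yet free label drops 20- to 30-fold beyond the lowest 2 cm. The base probably consumes it, apparently faster when fed. Camelina may differ, so pilot rinsed, consecutive 2 cm pieces. Provisionally center the upper-stem standards on one-twentieth of the measured basal concentration, then adjust them against an extract from near the tip.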